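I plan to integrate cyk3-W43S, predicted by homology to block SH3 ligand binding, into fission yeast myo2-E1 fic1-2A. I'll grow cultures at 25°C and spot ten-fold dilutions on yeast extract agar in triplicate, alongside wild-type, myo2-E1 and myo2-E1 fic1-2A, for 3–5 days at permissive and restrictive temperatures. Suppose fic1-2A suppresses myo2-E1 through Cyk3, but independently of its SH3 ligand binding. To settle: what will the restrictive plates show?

The informative comparison is between myo2-E1 fic1-2A cyk3-W43S and its myo2-E1 fic1-2A parent. They share the myosin defect, suppressor, medium and temperature, and growth at 25°C allows both to start without selection at the restrictive temperature. The permissive plates will reveal unequal loading or a general growth defect.

One difference might not cancel. W43S could destabilise Cyk3 or displace it from the ring, particularly when warm, removing suppression for reasons beyond ligand binding. However, the conserved tryptophan targeted in such mutants lies at the SH3 binding surface, and replacing it commonly blocks binding while sparing the rest of a modular protein. Even a locally loosened domain would have to deplete or mislocalise Cyk3 enough to disable its other functions. Nothing given suggests that, and any localisation essential for suppression cannot require SH3 ligand binding under the stated supposition. Abundance and localisation would chiefly need checking if suppression were unexpectedly lost.

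Conversely, homology does not prove that W43S abolishes binding. That limits the mechanistic claim without a binding assay, but cannot change the predicted growth, since suppression would persist either way.

The restrictive plates should therefore show the triple mutant growing to about the same dilution as myo2-E1 fic1-2A, and clearly better than myo2-E1 alone, which should grow poorly or not at all. Wild type should grow well, possibly better than either suppressed strain. All four should grow at the permissive temperature.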